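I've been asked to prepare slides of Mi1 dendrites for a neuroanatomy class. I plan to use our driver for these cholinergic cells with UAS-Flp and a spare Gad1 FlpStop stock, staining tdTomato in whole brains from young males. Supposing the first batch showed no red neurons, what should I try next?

My label has to work from inside someone else's gene, which is a condition beyond supplying its activators. A test with a hidden condition gives zeros even when the thing tested is fine. Injured rats score nothing on a rotating rod if they won't try, whatever their ability.

GAL4 and Flp could be perfectly able here, and I'd waste weeks replacing antibodies or stocks. The Gad1 allele simply doesn't label Mi1, probably because these cells keep that GABA-synthesis locus silent, reporter included.

I'd next run two crosses together, both with UAS-Flp. The Gad1 allele with nSyb-GAL4 should give patterned labelling if the stock is sound. My Mi1 driver with the ChAT allele should label most Mi1 cells, which would vindicate the driver, Flp and staining, and give me my slides.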